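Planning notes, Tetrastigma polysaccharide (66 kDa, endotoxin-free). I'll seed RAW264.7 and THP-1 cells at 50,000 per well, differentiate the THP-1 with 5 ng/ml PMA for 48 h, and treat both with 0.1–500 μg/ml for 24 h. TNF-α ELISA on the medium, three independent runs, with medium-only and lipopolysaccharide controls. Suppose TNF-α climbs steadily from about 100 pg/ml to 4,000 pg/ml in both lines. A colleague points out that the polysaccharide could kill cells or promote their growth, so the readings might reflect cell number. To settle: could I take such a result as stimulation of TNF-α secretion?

The obvious reading is that the polysaccharide stimulates TNF-α secretion: a roughly 40-fold, dose-dependent rise in both a mouse and a human macrophage model, from material free of endotoxin.

For growth to undo that, treated wells would need about 40 times as many cells as controls, which means more than five extra doublings in 24 h. RAW264.7 cells manage roughly one or two doublings a day, and the controls are dividing too. PMA-differentiated THP-1 cells hardly divide at all. Even a generous twofold advantage in cell number would leave a 20-fold rise per cell.

Killing pushes the wrong way. With fewer cells producing the cytokine, I would be underestimating output per cell. Nor could lysis release enough to explain it, because resting macrophages hold little preformed TNF-α and must make it afresh on activation. Substantial toxicity at the top doses would tend to flatten or reverse the curve, whereas this one climbs steadily.

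Cell number could shift the exact per-cell figure, but it cannot account for an effect of this size, and I do not need a viability assay to draw the conclusion. I'll report TNF-α in pg/ml against dose for the three runs, alongside the medium-only and lipopolysaccharide controls. The obvious reading holds, and I could take the result as dose-dependent stimulation of TNF-α secretion in both lines.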